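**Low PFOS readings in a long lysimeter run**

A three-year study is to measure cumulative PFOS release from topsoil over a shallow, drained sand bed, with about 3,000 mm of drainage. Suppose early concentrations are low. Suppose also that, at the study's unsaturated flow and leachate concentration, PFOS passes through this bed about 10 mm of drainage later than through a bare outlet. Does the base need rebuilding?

**Diagnosis:** Sand misleads when its lag takes up a sizeable share of total drainage. Thick, drained beds postpone the main PFOS breakthrough by months, so early leachate understates soil release. That would justify trying less sand on a small scale. Here, however, the lag under realistic conditions is 10 mm in 3,000, or about 0.3%, which barely affects cumulative release.

**Action:** Sum concentration times volume over all collections as usual, and include the sand's PFOS in the closing mass balance. Keep the bed and continue the run.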